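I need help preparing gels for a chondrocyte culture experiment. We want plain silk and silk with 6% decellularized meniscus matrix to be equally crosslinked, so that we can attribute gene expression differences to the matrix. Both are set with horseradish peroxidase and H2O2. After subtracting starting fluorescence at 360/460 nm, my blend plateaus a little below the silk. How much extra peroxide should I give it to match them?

Hold the dose steady for now, because that gap may not be missing crosslinks. Matrix can shed some of its own fluorescence during roughly the first ten minutes of the enzyme reaction. Extra peroxide enlarges that loss, and neither starting values nor peroxide-free blanks account for it.

First, run 6% matrix alone beside the silk and blend, giving all three identical enzyme and peroxide doses. Add an enzyme-free matrix control for drift. Take readings just before and after addition, then at least every five minutes. The dip is only thinly documented, so measure it in your culture batch.

Find when the mean matrix signal is lowest. Count matrix gain from that moment, and call the preceding decrease D. Compare the baseline-subtracted blend with silk gain plus matrix gain, remembering that the two materials may interact.

Then add D to the blend's plateau. If this closes or reverses the gap, the difference is unresolved and does not justify more peroxide. This is only a sensitivity check, since the loss inside the blend is unknown. Before seeding cells, confirm gelation and compare stiffness directly.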